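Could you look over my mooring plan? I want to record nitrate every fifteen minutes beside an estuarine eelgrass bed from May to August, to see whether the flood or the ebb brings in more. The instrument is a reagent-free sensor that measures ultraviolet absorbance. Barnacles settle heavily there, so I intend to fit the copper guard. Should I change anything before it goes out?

Your plan is sound. Copper is a concern with Griess analysers, where a copper intake filter can remove a fifth to most of the nitrate signal in estuarine water. Those instruments reduce nitrate to nitrite and then develop a dye. Yours reads nitrate directly by its ultraviolet absorbance, so it has no assay chemistry for copper to disrupt.

Check the blank, apply the usual temperature and salinity corrections, and keep the optical window clean. Collect your normal validation samples at service visits. Fit the copper guard and deploy as planned.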